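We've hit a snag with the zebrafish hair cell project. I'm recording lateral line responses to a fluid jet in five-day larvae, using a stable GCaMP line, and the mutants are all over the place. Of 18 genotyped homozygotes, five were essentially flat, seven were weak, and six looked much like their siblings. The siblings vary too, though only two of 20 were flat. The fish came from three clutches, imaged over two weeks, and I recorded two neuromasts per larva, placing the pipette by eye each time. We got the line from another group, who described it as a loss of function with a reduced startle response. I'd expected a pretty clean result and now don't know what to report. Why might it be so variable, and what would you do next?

My best bet is a real but partial defect, blurred by uneven stimulation. Two flat siblings suggest some technical failures, and reduced startle needn't mean silent neuromasts, since startle also depends on the ear.

Pipette placement is the first suspect, because small changes in distance or angle alter bundle deflection. Use the same identified neuromasts, position the tip about 100 µm away along their sensitive axis, and test both directions at several pressures, filming the kinocilia to confirm movement. Repositioning three times on one sibling will quickly show how much scatter placement creates.

Next, plot your existing data by clutch and day. Day effects suggest the rig or mounting damage, while clutch effects suggest genetic background or developmental stage. Re-genotype the six normal-looking mutants too. If both neuromasts agree within each mutant but animals differ, incomplete penetrance becomes more likely.

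For a check independent of the jet, dip larvae in about 3 µM FM4-64 for 30 seconds, rinse, and count labeled hair cells. Variable uptake in mutants alone points to a real difference in transduction or cell number. Uniform uptake leaves stimulation or a downstream defect.

For now, report a preliminary, variable reduction, showing every larva with its two neuromasts averaged. Then repeat blind, interleaving genotypes and excluding recordings only for preset reasons such as absent deflection.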